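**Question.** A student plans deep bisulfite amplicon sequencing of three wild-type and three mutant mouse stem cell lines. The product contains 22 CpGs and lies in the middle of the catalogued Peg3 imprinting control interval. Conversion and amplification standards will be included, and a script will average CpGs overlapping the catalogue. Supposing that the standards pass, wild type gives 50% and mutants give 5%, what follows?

**Model answer.** The script applies a pass-or-fail screen, and such screens can remove valid material that misses their specification. Purity cutoffs do this to root DNA extracts that would have amplified perfectly well. In genome-wide imprint data, approximate boundaries can likewise discard most of a locus's signal in gaps and flanks, understating loss.

For that to happen, however, the screen has to reject something. This amplicon lies wholly inside the interval, so all 22 CpGs pass, and wider boundaries would return exactly the same average.

The student should run the script unchanged, calculating each CpG's methylation as 100 × methylated reads / total reads and averaging for each line. The result would show severe loss of imprint methylation across the sequenced part of the Peg3 control region.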